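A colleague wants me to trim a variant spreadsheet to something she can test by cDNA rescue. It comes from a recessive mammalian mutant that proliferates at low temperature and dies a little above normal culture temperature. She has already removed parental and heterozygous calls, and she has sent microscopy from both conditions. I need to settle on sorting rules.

My main sorting rule will be how well each gene's function explains her images. I cannot delete truncations on the grounds that a null would also die in the cold, because that holds only for genes needed at every temperature. Warming can create a need for a protein these cells have lacked all along. For the same reason, a nonessential label earned at 37 °C must not lower anyone's candidate. She will get the best functional matches among both the probable nulls and the possibly heat-labile missense alleles, to test together.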